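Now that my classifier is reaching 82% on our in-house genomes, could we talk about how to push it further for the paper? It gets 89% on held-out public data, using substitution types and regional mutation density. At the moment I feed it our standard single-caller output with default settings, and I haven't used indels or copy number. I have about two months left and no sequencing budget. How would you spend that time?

I'd spend the first three weeks on the calls, since differences from the training pipeline are the likeliest fixable cause of that gap. First check that it survives matching for cancer type and exceeds your confidence intervals. Then compare burden and spectra between cohorts. If one substitution class is inflated across unrelated cancer types, drop it in its suspect context (often single-base repeats) and rescore, since one artefact can cause much of a gap. Either way, reproduce the public pipeline or take a two-of-three caller consensus of PASS calls with a panel of normals.

Give the next three weeks to indel classes and then copy number, keeping each only if it helps in cross-validation and can be derived consistently in both cohorts. Gains may be modest. If errors cluster in low-purity samples, try training with downsampled mutations.

Set aside an in-house test set now and score it once at the end, leaving the last fortnight for writing and per-class results with confidence intervals.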